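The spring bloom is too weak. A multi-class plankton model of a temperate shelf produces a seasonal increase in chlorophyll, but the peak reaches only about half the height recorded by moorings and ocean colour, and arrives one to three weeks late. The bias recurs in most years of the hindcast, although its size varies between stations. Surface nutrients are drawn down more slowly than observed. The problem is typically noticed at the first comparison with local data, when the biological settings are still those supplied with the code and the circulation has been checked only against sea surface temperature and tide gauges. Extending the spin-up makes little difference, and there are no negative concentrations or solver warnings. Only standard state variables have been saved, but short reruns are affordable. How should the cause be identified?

The likeliest cause is slow spring growth from too little light, through either excessive mixing or unsuitable default light parameters. Excess grazing comes next. Slow nutrient drawdown fits both, so rerun one spring, saving each class's light, temperature and nutrient limitation and all loss terms.

Check the physics first, since correct surface temperature can hide incorrect stratification. Compare density profiles with moorings or CTD casts. If stratification is late where the bloom is late, correct background diffusivity, winds or freshwater input before touching the biology.

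If stratification is right, compare attenuation with observations and confirm that PAR is about 43% of shortwave, with that factor applied once. Then inspect diatom growth, which should approach one per day in well-lit spring water. If it falls well short, raise the initial light slope or maximum growth rate, according to which limits it. If growth is adequate but grazing cancels it, reduce overwintering grazers or their feeding at low prey concentrations.

To rank these, run separate tests with the light slope up 50%, maximum growth up 30% and grazing halved, scoring timing, height and drawdown together. Should timing recover but the peak stay low, check winter nitrate and silicate, sinking, and the chlorophyll to carbon ratio. Confirm the fix on years you did not tune.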